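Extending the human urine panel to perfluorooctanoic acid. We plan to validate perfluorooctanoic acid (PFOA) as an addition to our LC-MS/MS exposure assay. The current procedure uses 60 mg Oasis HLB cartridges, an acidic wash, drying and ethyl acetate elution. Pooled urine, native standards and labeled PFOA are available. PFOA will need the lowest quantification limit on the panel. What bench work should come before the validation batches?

1. Obtain 30 mg Bond Elut Plexa cartridges to run beside the HLB. With this procedure, Plexa recovers PFOA from urine much better. Most compounds do well on either, so the existing panel's performance gives no warning of the loss.

2. For each sorbent, set up a reagent blank, a urine blank and six further aliquots of the pool. The blanks reveal contamination and native analyte. If the pool contains PFOA, use the labeled form as your spike so that background does not distort the result.

3. Spike three of the six aliquots before extraction, including the whole panel. A change can help one compound and hurt another. For example, Plexa loses most 5-hydroxy-imidacloprid, which HLB recovers fully.

4. Load the samples. Wash Plexa with 1 mL of 1% formic acid in 5% methanol, dry it, and elute with 1 mL of ethyl acetate. Use 2 mL of each liquid for HLB, since its bed has twice the mass.

5. Add the same spike to the other three eluates before evaporation. Both sets now share evaporation losses and matrix effects, leaving extraction as the difference between them.

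6. Calculate percent recovery as 100 × mean pre-extraction spike area / mean post-extraction spike area. Do this for every analyte, as these numbers decide the cartridge.

7. If neither sorbent serves the panel, analyze the load effluent, the wash and a second elution made with methanol. Analyte in the effluent or wash means poor retention. Analyte in the methanol makes a different eluent the first thing to try.

8. Compare the post-extraction spikes with a solvent standard before choosing validation spike levels. Ion suppression can remove most of a signal even when recovery is complete.

9. Choose the cartridge. Recovery near 100% is grounds for keeping an existing sorbent, but expect a large PFOA loss on HLB. Since PFOA needs the most sensitivity, validate on Plexa once your results confirm its advantage and acceptable recovery for the rest.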